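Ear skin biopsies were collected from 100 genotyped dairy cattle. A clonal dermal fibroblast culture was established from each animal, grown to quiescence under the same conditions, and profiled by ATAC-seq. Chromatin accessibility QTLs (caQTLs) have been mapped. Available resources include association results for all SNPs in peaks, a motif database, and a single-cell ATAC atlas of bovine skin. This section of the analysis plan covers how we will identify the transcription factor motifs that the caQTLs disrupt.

Use a single pooled enrichment test per motif, covering all fibroblast peaks. Separate tests within each cell type's accessible regions are worthwhile when libraries come from mixed tissue. In intact skin, for example, a melanocyte factor's signal would be diluted by other cells' caQTLs and by nonfunctional motif matches. These libraries come from clonal fibroblasts held in one state, so that source of dilution is absent. Partitioning by the skin atlas would leave fewer SNPs per test and a heavier correction.

1. Take all caQTL SNPs in peaks as the foreground.

2. Draw controls from tested, non-associated SNPs in the same peak collection. Match them on GC content and allele frequency, so that base composition and mapping power are comparable.

3. Score both alleles of every SNP against each motif. For caQTLs, calculate delta = score(more accessible allele) − score(less accessible allele). For controls, only the absolute difference is needed.

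4. Call a motif altered when the absolute difference exceeds 2. Repeat with neighboring thresholds, since the appropriate value depends on the scoring scale.

5. Build a two-by-two table for each motif, crossing caQTL or control with altered or unaltered. Inspect the counts before excluding sparse motifs, and apply Fisher's exact test.

6. Control the false discovery rate across motifs. Report similar motifs as a group, because several database entries may represent one factor.

7. Sum delta over the caQTLs for each enriched motif. A positive sum links the motif to opening, while a negative sum links it to closing.

8. Check that a factor recognizing each enriched motif is expressed in dermal fibroblasts.

The report will give counts, odds ratios, adjusted p-values and directions, and its conclusions will apply to cultured fibroblasts. Enrichment establishes neither causality nor the identity of the bound protein, so leading candidates will need binding assays or perturbation.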